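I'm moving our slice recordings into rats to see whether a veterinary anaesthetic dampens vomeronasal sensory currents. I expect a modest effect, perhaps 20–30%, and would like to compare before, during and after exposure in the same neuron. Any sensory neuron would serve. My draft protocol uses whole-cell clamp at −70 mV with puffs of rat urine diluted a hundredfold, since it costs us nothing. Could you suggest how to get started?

Begin by finding a stimulus that gives a large current. In mice, dilute urine produces just a few picoamperes, and a quarter of that disappears into noise. Responsive apical mouse neurons give roughly 500 pA with 10 nM 17β-estradiol 3,17-disulfate (E1050), so try that first, allowing for many silent cells. The mouse evidence is slim and may not carry over to rats, so pilot both stimuli at −70 mV. If steroid responders give stable peaks of hundreds of picoamperes, screen for them and calculate 1 − I(anaesthetic)/I(control) per neuron, confirming washout.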